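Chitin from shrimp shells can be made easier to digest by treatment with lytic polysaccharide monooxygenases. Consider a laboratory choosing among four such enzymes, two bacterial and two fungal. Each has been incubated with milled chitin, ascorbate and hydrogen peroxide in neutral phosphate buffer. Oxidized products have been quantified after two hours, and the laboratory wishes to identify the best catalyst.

The customary approach ranks the endpoints, on the flawed assumption that a shared buffer affects all candidates equally. Phosphate barely affects some LPMOs, whereas in others it slows copper reduction roughly tenfold and brings on early inactivation. Too few have been examined to predict sensitivity from family or origin.

A sound comparison runs each candidate in phosphate, MOPS and Bis-Tris at the same pH and temperature, and distinguishes three properties. Speed comes from the initial slope, recorded by peroxide electrode or rapid quenching with about 100 µM ascorbate and 50–100 µM peroxide. The enzyme is diluted until that slope is resolved. Lifetime is judged from the complete curve, where a plateau with unused peroxide indicates inactivation if new enzyme revives consumption. Reduction is probed by varying ascorbate from 25 to 800 µM and, separately, chitin loading. A buffer difference that grows as either falls suggests limiting reduction.

This last test is needed because one reduction sustains about twenty cleavages, concealing inhibition until re-reduction cannot keep pace. Candidates are then ranked on initial rate and total turnover separately, with the buffer stated.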